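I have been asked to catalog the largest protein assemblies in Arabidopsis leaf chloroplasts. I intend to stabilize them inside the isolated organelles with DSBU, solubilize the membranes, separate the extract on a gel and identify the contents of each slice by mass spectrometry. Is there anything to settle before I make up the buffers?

The detergent needs thought. My habit is digitonin, but its yield drops the more DSBU the chloroplasts have received, a penalty that cross-linking an extract doesn't carry. SDS ordinarily dismantles complexes, yet here it beats gentler detergents for protein and cross-links in the 2–9 MDa region. The evidence for that lead is slim, so I'll keep a digitonin lane alongside. Complexes may also run slowly in SDS, which means I can quote only apparent masses. I'll cross-link at about 1 mM and extract with 1% SDS.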